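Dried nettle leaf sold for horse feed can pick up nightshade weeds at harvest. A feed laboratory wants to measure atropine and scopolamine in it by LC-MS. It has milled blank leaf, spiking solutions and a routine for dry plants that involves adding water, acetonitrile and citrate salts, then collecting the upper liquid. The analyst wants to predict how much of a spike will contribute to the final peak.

Peak area depends on the amount spiked, the fraction recovered and the efficiency of ionization. Consider recovery first.

For a base, the neutral fraction is f = 1/(1 + 10^(pKa − pH)). Citrate sets a pH near 5. Scopolamine, with a pKa around 7.6, is then about 0.25% neutral, and atropine, around 9.8, is far less so.

Let D be the organic-to-aqueous concentration ratio. The fraction in the upper layer is

R = D·Vorg/(D·Vorg + Vaq).

Charge tends to lower D, so an aqueous layer probably carries alkaloid to waste. As its volume Vaq approaches zero, that loss vanishes.

Therefore skip the customary QuEChERS hydration. Shake 2.5 g of leaf in 20 mL of acetonitrile for 30 minutes, then add salts and clean up.

This derivation ignores suppression and release from tissue, and the sparse evidence concerns spiked tea. Test nettle wet and dry at equal acetonitrile volumes, using raw areas. Recovery is the pre-extraction spike divided by the post-extraction spike, and relative ionization is the latter divided by a solvent standard. Hydrate only if these favor it. Check release by extracting naturally contaminated leaf with acidified aqueous methanol too.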